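Someone imaging a rice leaf that has been made transparent would naturally assume that dark cells never contained the fluorescent reporter. However, brief fixation followed by clearing can extinguish it, possibly because the fixative penetrates poorly. Even reporters of similar colour differ in how well they survive.

Microbiologists face a related problem when they shave bacteria with protease to identify surface proteins. An engineered protein can make the cells leaky, so that internal material is digested too, while an anchored control survives, possibly through being less accessible. Both procedures cause selective losses that get credited to biology.

Exercise.

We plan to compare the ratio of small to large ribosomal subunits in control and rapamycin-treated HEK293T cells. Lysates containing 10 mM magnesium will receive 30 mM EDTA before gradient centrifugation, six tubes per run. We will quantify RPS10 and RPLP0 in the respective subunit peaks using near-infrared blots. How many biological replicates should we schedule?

Solution. Before counting replicates, notice that two proteins stand in for two particles after a deliberately disruptive step. Components withstand such steps unequally, and repetition simply reproduces the bias.

EDTA takes the place of clearing or protease, and the ribosomal proteins are the reporters. As magnesium is withdrawn, rRNA relaxes and lets some of them go. A surviving RPLP0 band could reassure us just as the anchored control does, while the ratio falsely indicates hardly any small subunits. Unlike the digested protein, though, ours can still be found elsewhere in the tube.

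At this dose, human RPS10 appears to move essentially entirely to the top fractions, and RPLP0 partly leaves its subunit. Schedule a pilot first, with and without EDTA, saving every fraction for RNA and protein. Confirm that polysomes and 80S ribosomes collapse while rRNA stays intact. Then locate and measure the subunits by 18S and 28S rRNA, and set the replicate number from that ratio's variation between independent cultures.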